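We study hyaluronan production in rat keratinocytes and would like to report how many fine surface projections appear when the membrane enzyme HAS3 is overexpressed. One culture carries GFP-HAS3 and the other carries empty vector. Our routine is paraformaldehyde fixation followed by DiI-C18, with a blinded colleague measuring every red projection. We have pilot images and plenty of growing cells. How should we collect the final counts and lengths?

Change what your colleague traces. DiI can leave thin, protein-induced tubules partly unlabeled. Because the HAS3 culture would have most of these, it would lose the most from your tally, and blinding cannot prevent that. The evidence for poor filling is qualitative and concerns another protein, so trace your HAS3 pilot cells independently in red and green to see what is missed.

For the final experiment, proceed as follows.

1. Replace empty vector with a GFP-tagged membrane protein that reaches the surface without making tubules. Free GFP is unsuitable because narrow tubes contain little cytoplasm.
2. Image GFP in both cultures while they are alive, then fix and image again. Paraformaldehyde can shorten projections or remove about half of them, which comparing two fixed channels cannot reveal.
3. If number or length drops, collect the final data live with brief, gentle exposures.
4. Trace GFP in about 30 cells per construct, using a preset cutoff such as 5 µm. Keep all lengths if short projections matter, and tally detached fragments separately.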